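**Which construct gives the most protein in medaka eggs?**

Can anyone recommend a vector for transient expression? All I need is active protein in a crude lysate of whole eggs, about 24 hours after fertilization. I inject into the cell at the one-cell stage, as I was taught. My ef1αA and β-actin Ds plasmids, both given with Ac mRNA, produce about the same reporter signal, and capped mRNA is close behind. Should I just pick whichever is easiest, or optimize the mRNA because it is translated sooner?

**Best answer**

Pick ef1αA, and move your needle into the yolk. That combination should give you about 3.5-fold more activity than you get now.

Your constructs look alike because you have only compared them in the cytoplasm. In yolk, ef1αA pulls ahead to around five times the β-actin level, while mRNA hardly changes. Its earlier translation buys you nothing at harvest.

You were taught to hit the cell because medaka embryos take up material from the yolk poorly. That matters for transgenic lines and embryonic expression. Since you lyse everything, though, the habit can cost you some two thirds of the available activity. The yolk syncytial layer may be where the extra protein is made, although that has not been proven.

Here is how to run it:

1. Clone your gene behind ef1αA in the Ds vector, adding a luciferase-EGFP tag if the protein accepts one.
2. Make the mix 10 ng/µL in plasmid and 100 ng/µL in Ac mRNA. Twice as much DNA is more lethal and no more productive. Leaving out Ac is untested.
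3. Drop one-cell eggs into wells and inject 2–4 nL into each yolk. You can skip lining them up.
4. Do about 25% more eggs to offset the extra deaths. You should still come out around threefold ahead per egg injected.
5. Keep them at 28°C and collect at one day, as activity falls afterward. Expect glowing yolks in nearly all survivors.
6. Homogenize the glowing eggs without removing the yolk. Try 40 in 50 µL of buffer, spin, and assay the supernatant with an uninjected control.

The evidence doesn't extend far beyond one reporter in one strain, so try both sites with your own constructs. Judge by lysate activity, because percent fluorescence will be high regardless. If you're short of eggs, rank by activity per positive egg × fraction surviving × fraction positive.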